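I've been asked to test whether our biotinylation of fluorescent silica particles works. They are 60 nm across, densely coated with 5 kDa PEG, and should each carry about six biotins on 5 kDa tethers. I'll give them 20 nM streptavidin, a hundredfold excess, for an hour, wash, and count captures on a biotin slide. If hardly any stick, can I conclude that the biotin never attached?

I'd be judging presence by binding, with the target level with its surroundings. Anything covered reads as scarce in such a test. Some histidine-tagged proteins run straight through the nickel columns meant to catch them, possibly because the tag is hidden.

My biotin could be that tag, hidden by neighbouring PEG. I'd undercount it and discard chemistry that had worked, so few captures wouldn't settle the question.

On gold, a dense background as long as the tether slows streptavidin association to roughly 10²–10³ M⁻¹s⁻¹, probably by burial, leaving most particles empty under conditions like mine. For silica that's only a suspicion. I'll load aliquots at 20, 200 and 2,000 nM, alongside particles with 5 kDa tethers in a 3 kDa background, then compare initial capture rates at matched particle concentrations, subtracting a blocked control. If access is the problem, the original batch should improve sharply at the highest concentration, and the shorter coat should work with much less protein. In that case I'll adopt the 3 kDa background.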